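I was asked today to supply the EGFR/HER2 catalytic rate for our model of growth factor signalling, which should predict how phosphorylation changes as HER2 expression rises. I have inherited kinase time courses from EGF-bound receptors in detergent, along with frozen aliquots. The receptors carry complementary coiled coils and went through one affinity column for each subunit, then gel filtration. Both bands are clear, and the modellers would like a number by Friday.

Before fitting anything, I need to know how much of this material is heterodimer. EGF drives EGFR to pair strongly with itself, and even this purification can leave about half the dimers as homodimers. Two bands cannot exclude that. I could end up giving the model a blended rate that hides the very effect of HER2 it should predict.

I will thaw an aliquot and get the EGFR:HER2 molar ratio R by quantitative mass spectrometry. Assuming just these two dimers, the heterodimer fraction is f = 2/(R + 1), so R = 3 means half. I also need matched turnover for EGFR homodimers, k_AA. If the species act independently, my parameter is [k_obs − (1 − f) × k_AA]/f, with the error in f carried through.

That is only mass balance, so I want a check. Replacing EGFR's dimerization arm, precursor residues 266–281, with a flexible linker disrupts homodimers while sparing HER2 binding and phosphorylation. The variant is unvalidated for purified kinetics, so I will measure its composition too.

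I must also tell the modellers that this rate describes tethered receptors in detergent, whereas contacts in cells are transient.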